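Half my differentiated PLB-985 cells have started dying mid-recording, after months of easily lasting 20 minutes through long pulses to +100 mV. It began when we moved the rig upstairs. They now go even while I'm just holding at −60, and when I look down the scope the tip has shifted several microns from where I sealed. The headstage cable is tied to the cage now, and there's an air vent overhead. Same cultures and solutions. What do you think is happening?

The pipette is almost certainly drifting and tearing the cells. My first suspect is the headstage cable, which now transmits cage movement to the pipette. Untie it, leave a slack loop and anchor it to the floating tabletop, along with the suction tubing. Next is the vent, since temperature swings move the holder and manipulator. Deflect the airflow and cover the cage.

To separate them, park a pipette just above a mark on a coverslip and watch for 20 minutes, then repeat after each fix. Movement when you nudge the cage implicates the cable, while drift that follows the air conditioning implicates the vent. Aim for under a micron.

If it persists, check that the table floats freely, tighten the clamps and replace the holder's O-ring. Meanwhile, lifting cells off the glass after sealing often saves recordings.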